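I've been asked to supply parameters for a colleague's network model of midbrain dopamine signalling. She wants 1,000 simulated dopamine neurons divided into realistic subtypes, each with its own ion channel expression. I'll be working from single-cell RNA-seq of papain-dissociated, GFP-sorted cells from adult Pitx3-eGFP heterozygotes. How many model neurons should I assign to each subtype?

My instinct is to scale cluster sizes to 1,000, but that would model the sorted sample. Transporter-low cells can fill over half of such datasets, while tissue estimates suggest a tenth. I suspect transporter-high neurons are lost in isolation, though sections may also undercount the others. And roughly half the sorted transporter-low cells lack dopamine markers, so I'd be simulating cells that don't belong.

I'll take channel profiles from Th-expressing clusters only. Then I'll count those subtypes by their markers in age-matched sections, note the unclassified cells, and divide the 1,000 by those counts.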